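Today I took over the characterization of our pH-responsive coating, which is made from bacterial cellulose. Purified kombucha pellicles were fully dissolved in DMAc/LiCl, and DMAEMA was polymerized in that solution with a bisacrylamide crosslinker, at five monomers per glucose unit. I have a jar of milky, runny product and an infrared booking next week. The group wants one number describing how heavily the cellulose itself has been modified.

My instinct is to precipitate everything, but that milkiness could be crosslinked PDMAEMA. Cellulose would solidify around the particles, washing would leave them there, and my number might be an order of magnitude too high. They have to come out first.

After saving some crude product, I'll mix 10 mL with 40 mL of dry DMAc/LiCl (6.6 wt% LiCl). Ten minutes at 1,450 × g, followed by a 10–16 µm glass filter, should clear particles near 30 µm. I have no evidence that they reach that size with bacterial cellulose, so I'll check by dark-field microscopy before and after, diluting further and spinning longer if necessary.

The filtrate then goes into 500 mL of water. I'll soak the precipitate, sediment and crude sample for five days, with water changes on alternate days, and vacuum-dry them to steady weight.

The group gets the filtrate solid's I(1724)/I(897), labelled as a relative index without proof of attachment, plus the sediment's mass. Any 897 cm⁻¹ band in the sediment warns me that I lost cellulose.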